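Removing one unwanted fraction does not make the rest pure. When chemists extract drugs from plasma into detergent, heavy salting can sandwich the detergent between two watery layers. Pouring off the top leaves the bottom one to be counted as extract, inflating its volume and diluting the drugs.

Exercise.

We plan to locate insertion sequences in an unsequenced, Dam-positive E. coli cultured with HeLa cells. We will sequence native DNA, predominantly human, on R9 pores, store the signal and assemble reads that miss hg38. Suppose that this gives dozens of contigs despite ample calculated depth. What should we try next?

Solution. Alignment, like pouring, removes only part of the unwanted material. Human repeats and probably poor reads stay behind like the lower layer. The depth is therefore overstated, the graph tangles, and repeats can pose as plasmids, obscuring where the insertions lie.

A chemist can see the extra layer, but unaligned reads need a marker to show which are bacterial. Use Dam 6-methyladenine, which can be called without a bacterial reference. Basecall the signal again with a suitable model, treating Dam sites above 0.8 probability as methylated and below 0.2 as unmethylated. As a first cutoff, retain unaligned reads with at least three called sites, half or more methylated. Recalculate depth from those bases, and reassemble.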